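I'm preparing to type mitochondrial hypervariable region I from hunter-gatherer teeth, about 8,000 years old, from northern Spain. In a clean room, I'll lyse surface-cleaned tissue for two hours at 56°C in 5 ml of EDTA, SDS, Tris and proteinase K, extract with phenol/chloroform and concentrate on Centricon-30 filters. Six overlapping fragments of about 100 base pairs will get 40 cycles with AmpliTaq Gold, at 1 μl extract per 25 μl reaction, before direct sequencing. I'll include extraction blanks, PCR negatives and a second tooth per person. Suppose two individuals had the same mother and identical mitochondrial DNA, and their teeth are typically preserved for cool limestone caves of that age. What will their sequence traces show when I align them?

I know that PCR with direct sequencing was developed on plentiful, intact DNA, and that it relies on enough templates for the majority base to be the true one. So I need to ask whether these teeth can supply them.

Most surviving fragments will be shorter than 100 base pairs, and a two-hour lysis will leave some DNA behind. However, mitochondrial DNA starts at hundreds to thousands of copies per cell, teeth protect it, and cool limestone caves favour survival. Assuming a concentrate of around 100 μl, I would roughly expect tens to hundreds of usable copies per microlitre, sometimes more.

Cytosine deamination will make some molecules read C to T or G to A. With only one to five starting templates, such a lesion could dominate a trace. With dozens or more, lesions scattered across different positions, each affecting a few percent of molecules at most, stay beneath the true peak. I would expect trouble in a poor extract, rather than throughout typically preserved material.

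Modern contamination would have to rival the authentic templates to change the call. Surface cleaning and the clean room make that less likely, and the blanks, overlaps and second teeth give useful checks.

I therefore expect the two individuals' traces to align to the same sequence, with the same differences from the reference. An occasional fragment may fail or show a minor C/T or G/A peak, which I would resolve by fresh amplification and the second tooth. The match would support a shared maternal lineage, though it would not by itself prove they had the same mother.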